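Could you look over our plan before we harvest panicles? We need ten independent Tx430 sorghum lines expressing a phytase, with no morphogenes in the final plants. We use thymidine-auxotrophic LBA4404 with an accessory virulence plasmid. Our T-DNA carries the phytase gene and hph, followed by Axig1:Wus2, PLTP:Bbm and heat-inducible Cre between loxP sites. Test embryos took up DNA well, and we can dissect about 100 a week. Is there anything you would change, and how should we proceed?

Keep your vector and go ahead with Axig1:Wus2. That weak promoter becomes a concern when morphogenes arrive in a separate culture and WUS protein must stimulate neighbouring cells that received only the trait. That arrangement calls for a strong promoter such as PLTP. Your phytase gene and Wus2 share a T-DNA, so the cell you want to regenerate makes its own WUS. Excision then removes the morphogenes.

I would proceed as follows:

1. Suspend your culture to OD550 0.7 with 200 µM acetosyringone and 0.005% Silwet.
2. Infect 1.5–2 mm embryos for five minutes. Keep some uninfected embryos to confirm that selection works.
3. Co-cultivate for seven days in darkness at 24°C, then rest for seven days.
4. Once somatic embryos have formed, apply the heat treatment established for your Cre cassette. Do this before maturation, because continued morphogene expression can disturb normal development.
5. Mature on 20 mg/L hygromycin until shoots form, then root without selection. Your hph gene lies outside the loxP sites, so resistance will survive excision.
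6. Screen by PCR for the phytase gene, hph, Wus2, Bbm and Cre, and confirm the junction left by excision. Discard escapes and plants that retain the excisable segment, including those with only partial excision.
7. Where an embryo gives several plants, distinguish them by adaptor-ligation PCR of T-DNA junctions, with a wild-type control to reveal background bands. Count each independent event once.

Use the first week's embryos to estimate independent, fully excised events per embryo. Divide ten by that rate and allow about twice as many embryos for batch variation and poor expression. If many plants retain morphogenes, adjust the heat treatment. Finally, measure phytase expression in the lines you keep and confirm in their progeny that the morphogenes are absent.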